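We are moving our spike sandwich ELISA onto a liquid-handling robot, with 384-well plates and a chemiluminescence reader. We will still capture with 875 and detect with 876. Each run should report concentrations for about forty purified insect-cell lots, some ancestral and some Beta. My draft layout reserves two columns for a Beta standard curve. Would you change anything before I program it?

Each well's light output reflects both how much spike is present and how efficiently that variant completes the antibody sandwich. With your pair, ancestral spike reads about fourfold low against Beta, and robotic precision will only reproduce that error neatly.

Obtain intact, purified standards of both variants, prepared like your lots, and quantify each by A280. Put duplicate series of both on every plate, and confirm recovery with another known preparation of each. Then program the software to read every lot from the curve for its own variant.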